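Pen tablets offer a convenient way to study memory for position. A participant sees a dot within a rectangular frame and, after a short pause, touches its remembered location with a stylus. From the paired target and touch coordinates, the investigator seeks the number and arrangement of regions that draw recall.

A quick four-prototype fit can both misplace and undercount these regions, and shifting the prototypes to the corners still presupposes four. Estimate the full density by serial reproduction instead. Start about 500 chains at random positions, passing each touch to a new participant for about 20 rounds, or until the distribution stabilizes. Smooth the endpoints with Gaussians about 0.025 of image size wide. Expect graded concentrations near edges and vertices. Count peaks that survive split halves and varied smoothing, and report viewing time and kernel width, because both affect the number.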